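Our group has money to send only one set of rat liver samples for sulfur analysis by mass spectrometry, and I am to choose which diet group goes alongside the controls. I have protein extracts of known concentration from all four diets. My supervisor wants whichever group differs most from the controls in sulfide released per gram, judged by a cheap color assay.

These readings arise when hot alkali frees sulfide from protein, zinc catches it, and the trapped sulfide is turned into methylene blue. My choice of diet is therefore only as good as the release step.

My instinct would be to help that step with ascorbate. Yet alkali does the job unaided, and ascorbate strongly depresses the albumin signal in NaOH at 80 °C. A weakened signal could hide the difference I am looking for, so it stays out.

For 0.5 mg protein in 50 µL, I need 100 µL of 0.4 M trisodium phosphate, chosen over NaOH for tighter replicates, plus 50 µL of 0.5 M SDS and 15 µL of 10% zinc acetate. With everything already inside, the closed tubes get 45 minutes of shaking at 95 °C. Then I develop the washed pellets and read them at 663 nm beside fully processed blanks and standards.

Nanomoles divided by milligrams gives µmol/g. I will check albumin spike recovery before ranking the diets. The ranking concerns alkali-labile sulfur, including that from disulfides, so polysulfide claims must await the mass spectrometry.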